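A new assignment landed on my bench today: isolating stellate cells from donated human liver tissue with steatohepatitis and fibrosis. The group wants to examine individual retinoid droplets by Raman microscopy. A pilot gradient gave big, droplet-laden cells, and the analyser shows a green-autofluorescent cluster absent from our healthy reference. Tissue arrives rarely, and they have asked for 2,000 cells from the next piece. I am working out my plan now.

My instinct says that more scatter means more droplets, but that misleads in fibrotic mouse liver. There, the highest-scattering green cells tend to leave the sorter opaque and uniformly fluorescent. Rerunning them for purity would not warn me. Whether human cells behave likewise is untested, so I must spend a little sample finding out.

After removing debris and doublets, I will keep events greener than both the reference and the dim population. I need a linear side-scatter axis to tell medium from high, ideally on the 561 nm line. Each band gets a small trial sort, and I will tally 100–200 cells as intact, opaque or non-fluorescent using phase contrast and green fluorescence. If opacity takes over at high scatter, I will cut the gate off there and collect the middle band.

About half intact is my provisional guess. That means 4,000–6,000 events before handling losses, which I will revise to 2,000 divided by the product of my measured intact fraction and recovery. I will book same-day Raman time and target only cells with distinct droplets.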